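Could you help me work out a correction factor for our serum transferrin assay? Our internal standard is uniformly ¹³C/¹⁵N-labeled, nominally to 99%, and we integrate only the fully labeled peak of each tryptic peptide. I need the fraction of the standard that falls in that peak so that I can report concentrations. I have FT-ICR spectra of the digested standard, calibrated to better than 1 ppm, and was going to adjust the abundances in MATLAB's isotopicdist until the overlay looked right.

Your factor depends steeply on the enrichments. For fractional abundances c and n, the fully labeled fraction, considering only carbon and nitrogen, is c^(carbon count) × n^(nitrogen count). With 100 carbons, half a percentage point in c changes it by roughly half.

Obtain those abundances with emass or another direct centroid calculator. Simply editing isotopicdist can shift highly enriched peptide peaks by upwards of 5 ppm, exceeding your instrument's error. Loosening the tolerance to accommodate this admits wrong carbon and nitrogen combinations. The size of the shift is not well established, so begin with a check.

1. Confirm that simulating 100% labeling gives the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, to well under 1 ppm.
2. For large, intense peptides, scan both enrichments down to steps of 0.1 percentage point.
3. Scale both patterns to a maximum of 100, match within 1 ppm, and count missing observed peaks as zero.
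4. Accept a compact, interior minimum in root-mean-square intensity error below about 10.

From each peptide's best pattern, divide the abundance of the peak you integrate by the total.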